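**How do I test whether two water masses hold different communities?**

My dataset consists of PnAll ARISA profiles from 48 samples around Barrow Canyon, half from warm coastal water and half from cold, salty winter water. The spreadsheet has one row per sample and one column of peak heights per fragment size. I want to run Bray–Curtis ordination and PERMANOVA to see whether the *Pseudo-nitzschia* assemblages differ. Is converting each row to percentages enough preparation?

**Best answer**

No, because some columns may not be *Pseudo-nitzschia*. PnAll amplifies *Fragilariopsis oceanica* too, and that diatom is common in cold, salty water. Imagine two identical *Pseudo-nitzschia* assemblages, with *F. oceanica* supplying half the signal in just one sample. Their Bray–Curtis dissimilarity becomes 0.5 when it should be zero. Build the matrix as follows, taking most care over step 2.

1. Correct your sizes using an offset measured from sequenced products on your own instrument. Retain single-base bins.
2. Classify every column. The non-target *F. oceanica* is at 190 bp. Confirmed targets in Alaskan waters are 142 (*P. pungens*), 147 (*P. obtusa*), 150 and 151 (*P. seriata*), 168 (*P. delicatissima*), 178 (*P. arctica*) and 180 (*P. granii*). The final two run a base longer than predicted, and 150 can also be *P. australis*. Everything else remains unassigned and could belong to other polar genera.
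3. Merge the two *P. seriata* columns. Richness is the number of confirmed species present, and adding unassigned peaks gives an upper estimate.
4. Calculate each proportion as target height divided by the row's summed target heights. Rows without targets have zero richness and undefined proportions, so omit them from the ordination and state how many came from each water mass.
5. Run your analysis on this matrix. Show *F. oceanica* and unassigned signal alongside it as separate percentages of total signal.
6. Rerun with unassigned peaks in both the matrix and the denominator. Sequence any that change the answer.
7. Verify frequent peaks by sequencing at the outset and at intervals. If regional diatom sequences are available, check them for primer matches and expected lengths.

Interpret the result as a comparison of amplified ITS1 copies. The target-only denominator follows from peak identity but has not been checked against cell counts, so claims about cells would need species-level microscopy on some of your samples.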